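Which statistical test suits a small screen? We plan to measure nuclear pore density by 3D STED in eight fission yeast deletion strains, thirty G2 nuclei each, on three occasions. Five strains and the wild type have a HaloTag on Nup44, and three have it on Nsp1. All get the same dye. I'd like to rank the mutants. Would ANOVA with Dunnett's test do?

That test compares everything with one control, but three of your groups don't share that control's label. Statistics can't separate a group effect from a reporter effect when the two always occur together.

With 3D-SIM, pore counts in this yeast differ reproducibly by nucleoporin, even between equally bright partners. Since the cause is unknown, I wouldn't assume STED escapes it, though it might. Your three Nsp1 strains could move up or down the ranking together and look like a pathway.

Ideally, put the Nup44 tag in all eight. Otherwise, make an Nsp1-Halo wild type and measure its baseline beside the Nup44 one over independent replicates, which should expose any offset. Include both controls on every occasion, and divide each density by that occasion's same-marker control mean. Rank those ratios, and test each mutant against its own control, with experiments as the replicates.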